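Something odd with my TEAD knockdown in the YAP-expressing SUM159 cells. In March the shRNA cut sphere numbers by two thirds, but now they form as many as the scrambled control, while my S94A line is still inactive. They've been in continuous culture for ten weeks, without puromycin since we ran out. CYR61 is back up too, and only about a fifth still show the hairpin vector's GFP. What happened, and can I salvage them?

Your culture has almost certainly been overtaken by cells that lost or silenced the hairpin, or never carried it. TEAD knockdown is a growth disadvantage, and ten weeks without puromycin gave the escapers plenty of time. With about 80% of cells GFP-negative and CYR61 back up, normal sphere numbers are what you'd expect. S94A stays inactive because its defect is built into the protein, and your March result isn't undermined.

You can probably salvage them, but I'd take the options in this order:

- Thaw an early vial if you have one, along with the matching scrambled control. Reselect as soon as puromycin arrives, and assay within a few passages.
- Otherwise, sort the brightest GFP-positive cells, treating the scrambled line the same way. This needs no puromycin, and a fifth of the culture is plenty.
- Without a sorter, reselect at your original dose, typically 1 to 2 µg/mL, for about a week, with parental cells as a kill control. Resistance doesn't guarantee knockdown, so some escapers may survive.
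- If knockdown doesn't return, transduce the YAP line afresh. I'd do this for publication experiments anyway, because recovered cells have had ten weeks to adapt. A doxycycline-inducible hairpin would limit the problem in future.

To confirm the diagnosis, collect the GFP-negative fraction during the sort and compare both fractions with scrambled by TEAD blot, CYR61 qPCR and sphere assay. The positive cells should have low TEAD, low CYR61 and few spheres. If their TEAD is normal, the hairpin has stopped working there too. If TEAD is low but spheres stay high, they have adapted. Either result means starting fresh. Check YAP on the same blot, especially if its vector also relied on puromycin.

Freeze some of the current culture now, before the positive fraction shrinks further, and bank several vials once you have a validated pool. Record percent GFP with each assay, and treat any data from the drifting period as unreliable.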